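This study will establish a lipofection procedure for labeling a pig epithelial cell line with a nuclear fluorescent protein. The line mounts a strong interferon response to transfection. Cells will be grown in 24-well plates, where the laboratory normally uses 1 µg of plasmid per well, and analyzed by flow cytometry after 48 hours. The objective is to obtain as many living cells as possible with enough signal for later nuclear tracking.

The main comparison will be among 1, 0.25 and 0.1 µg of plasmid on a single plate, with the laboratory's full lipid volume at every dose. Carrier DNA will be omitted because it could mask a benefit.

The customary dose will not be presumed best. In PC-3 cells, which also react strongly to DNA, reducing an EF1α-GFP plasmid tenfold at a constant volume of Lipofectamine LTX raises the positive fraction from under half to roughly 70%. That makes a low dose the leading candidate here, although a different species and construct call for a check.

Each well will be assessed for percent positive, fluorescence intensity and viable count. Untransfected cells will define background, and the intensity needed for tracking will be fixed before analysis. The primary outcome will be the viable count multiplied by the fraction of live cells exceeding that intensity, since percent positive alone could favor wells with dim or sparse cells.

The dose with the highest mean primary outcome across replicate wells will become the working procedure.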